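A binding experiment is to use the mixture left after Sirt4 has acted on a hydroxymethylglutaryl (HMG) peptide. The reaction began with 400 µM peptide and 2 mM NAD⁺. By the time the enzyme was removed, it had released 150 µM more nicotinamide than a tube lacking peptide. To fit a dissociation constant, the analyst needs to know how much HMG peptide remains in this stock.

The usual subtraction, 400 − 150 = 250 µM, assumes that every nicotinamide marks a deacylated lysine. But nicotinamide leaves before the acyl group is removed, and HMG peptide stimulates Sirt4 to hydrolyze NAD⁺ without completing deacylation.

Let P be completed deacylation, H the peptide-stimulated hydrolysis and B the background. The reaction releases P + H + B, whereas the blank releases only B. Their difference is therefore

N = P + H.

H survives the subtraction because it occurs only when peptide is present. Define the coupling fraction as f = P/N. For a starting peptide concentration S₀, it follows that

P = fN, and remaining substrate = S₀ − fN.

Nicotinamide alone cannot separate P from H, so f must come from the peptide itself.

1. Measure N and peptide conversion over the same interval under identical conditions.
2. Quench starting and final aliquots with an equal volume of 0.5% trifluoroacetic acid.
3. Quantify both peptide forms against standards by reverse-phase HPLC or LC-MS, allowing for the twofold dilution.
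4. Confirm that substrate lost matches product formed. An acetyl peptide control should give f near 1. If it falls short, examine calibration and recovery first.
5. Divide product formed by N, and check that this ratio is stable before using it at other times or concentrations.

Provisionally, take f ≈ 0.4 for Sirt4 with HMG peptide. Then P ≈ 60 µM, and about 340 µM remains modified. The usual subtraction overstates product about 2.5-fold and understates the remaining ligand by about a quarter, making its binding appear too tight.

The value 0.4 rests on thin evidence and may change with sequence or conditions. Since a dissociation constant requires an accurate concentration, measure both peptide forms in this stock directly before fitting.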